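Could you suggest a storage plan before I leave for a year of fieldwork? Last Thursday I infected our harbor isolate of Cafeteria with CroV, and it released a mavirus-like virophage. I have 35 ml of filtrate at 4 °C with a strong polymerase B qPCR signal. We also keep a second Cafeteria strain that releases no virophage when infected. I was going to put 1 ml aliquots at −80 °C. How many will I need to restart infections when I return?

Get the virophage integrated into your second strain now, and freeze those cells. Free particles reportedly lose infectivity when frozen, and your harbor isolate may release a different mixture next time. The freezing evidence is thin, so test a spare aliquot if you wish.

1. Within two weeks of harvest, filter twice at 0.22 µm and inoculate at several doses without CroV.
2. For one week, transfer 1 ml into 20 ml of medium every second day.
3. Run polymerase B qPCR on washed cells, and choose a culture with 0.1–0.3 copies per host genome.
4. Seed several plates at 0.3 cells per 200 µl well, and screen after a week.
5. Cryopreserve positive clones and the unmodified strain by a tested protocol. Have someone renew your refrigerated CroV every few months.

To recover it, infect regrown carriers with CroV at a multiplicity of infection (MOI) of 0.01–0.1, and filter twice after 90% have died. Expect little virophage, so amplify once in unmodified cells at MOI 0.01 or lower, with CroV at 0.1. Rehearse this from a frozen vial and sequence the product before leaving.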